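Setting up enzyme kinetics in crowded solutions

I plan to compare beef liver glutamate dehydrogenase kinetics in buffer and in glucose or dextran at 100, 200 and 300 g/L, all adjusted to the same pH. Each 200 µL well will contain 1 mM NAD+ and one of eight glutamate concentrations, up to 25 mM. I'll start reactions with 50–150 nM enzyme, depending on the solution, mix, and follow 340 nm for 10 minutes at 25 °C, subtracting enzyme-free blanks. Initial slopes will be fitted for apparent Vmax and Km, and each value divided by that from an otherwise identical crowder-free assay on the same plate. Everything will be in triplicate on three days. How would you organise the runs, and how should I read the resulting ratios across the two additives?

If these ratios proved misleading despite clean blanks, one suspect would be the threefold range of enzyme concentration. Vmax scales with enzyme, but each otherwise identical reference contains the same amount, so that factor cancels. A residual error would require specific activity to depend on concentration differently with crowder present. Glutamate dehydrogenase does self-associate, but 50–150 nM is at most roughly 0.05 mg/mL, where association is limited in buffer. Crowding may promote it, but associated hexamers remain active, so substantial distortion is unlikely.

A second suspect is the slope itself, which enzyme-free blanks cannot validate. Oxidative deamination has an unfavourable equilibrium and is inhibited by its products, while viscous dextran mixes slowly. Fitting all ten minutes, or starting late, could therefore understate rates. The planned initial slopes avoid this provided mixing is thorough and reading begins promptly.

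The design can proceed as planned. Each plate should pair crowded series with buffer series at the same enzyme concentration, with positions rotated across days. Starting small groups of wells preserves the earliest linear portion. Ratios should be calculated within plates and then summarised across days.

A Vmax ratio below one means slower turnover at 1 mM NAD+, and a Km ratio below one means half-saturation at less glutamate, though not necessarily tighter binding. At equal g/L, similar changes with both additives suggest general solute effects, such as altered hydration. A larger dextran effect suggests a polymer contribution, such as excluded volume or viscosity, while a larger glucose effect suggests osmotic or direct chemical interactions.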